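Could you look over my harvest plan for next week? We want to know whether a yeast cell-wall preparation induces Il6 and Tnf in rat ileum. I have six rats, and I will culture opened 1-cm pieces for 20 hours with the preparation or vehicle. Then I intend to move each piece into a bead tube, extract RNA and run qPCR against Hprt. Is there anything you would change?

Yes, take two RNA samples from every well. Villi break off overnight and may carry the whole detectable response into the medium. Your bead tubes could then show no induction, despite good yields and normal Hprt.

1. Within each rat, pair treated and vehicle pieces by whether they bear a Peyer's patch, because villi from pieces with a patch can respond more strongly.
2. Harvest on ice. Rinse each piece gently in cold PBS, collect the medium with a wide-bore tip, and rinse the well.
3. Combine the medium and both rinses, and spin at about 500 × g for five minutes at 4 °C.
4. Lyse the pellet immediately, and homogenize the piece separately.
5. For each fraction and piece type, calculate ΔCq = Cq(target) − Cq(Hprt), then fold change = 2^−(treated ΔCq − vehicle ΔCq). Rats are your replicates.

The evidence is limited and comes from mice, and the spin is only a starting point. In a pilot, look for villi in the pellet under a microscope, and compare its RNA yield and integrity between groups.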